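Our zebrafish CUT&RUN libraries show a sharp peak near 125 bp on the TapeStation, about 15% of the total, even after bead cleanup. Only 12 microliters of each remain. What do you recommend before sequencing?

That is almost certainly adapter dimer, and I'd remove it, because it clusters efficiently and can take well over 15% of your reads. With so little material, I'd pool first and clean the pool, provided the indexes are compatible and dimer levels are similar.

- Quantify each library over roughly 160 to 700 bp and pool by that molarity, using no more than half of each so you keep a backup.
- Bring the pool to 50 µL with 10 mM Tris and add 50 µL of well-mixed, room-temperature AMPure beads for a 1.0x cleanup. Use 1.1x for transcription factors, whose short inserts run close to the dimer. A ratio of 0.8x would cost you real fragments.
- Wash twice with fresh 80% ethanol, avoid overdrying, and elute in 15 to 20 µL. Keep the supernatant until you've checked recovery.
- Rerun the TapeStation, aiming for under about 1% dimer, and repeat once if needed. Ask your core for its cutoff and minimum volume.

If the dimer persists, or short inserts are essential, size select the pool by PAGE or Pippin from about 150 bp upward, accepting lower recovery. Clean any especially bad library, often the IgG, separately. Reamplify only if yield is too low, using 3 or 4 cycles after dimer removal. Next time, dilute the adapter further to match the low input.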